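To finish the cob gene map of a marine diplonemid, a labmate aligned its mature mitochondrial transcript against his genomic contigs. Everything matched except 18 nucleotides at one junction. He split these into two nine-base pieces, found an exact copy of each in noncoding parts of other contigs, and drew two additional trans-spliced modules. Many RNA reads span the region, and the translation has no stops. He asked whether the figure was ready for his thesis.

Unmatched junction sequence can be produced by clustered A-to-I and C-to-U editing at the end of an ordinary module, where the accumulated mismatches halt the aligner. The figure is premature until that is tested. Nine-base matches readily occur by chance across an assembly, and spanning reads and a clean translation suit both interpretations.

He should retrieve about 30 genomic bases following the upstream match and 30 preceding the downstream match, oriented like the mRNA. After rewriting G as A and T as C in flanks and transcript, he can extend both alignments without gaps. With the real letters restored, differences must run from genomic A to cDNA G or genomic C to cDNA T. Very short extensions are weak evidence, and residual Ts may be appended uridines.

A convincing fit means erasing both new modules and drawing longer neighbours with their edits marked. He should then exclude DNA variants, remap the RNA tolerantly and look for precursors retaining the flank. Without a fit, the stretch remains unassigned pending an equally tolerant search of all contigs and raw DNA reads.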